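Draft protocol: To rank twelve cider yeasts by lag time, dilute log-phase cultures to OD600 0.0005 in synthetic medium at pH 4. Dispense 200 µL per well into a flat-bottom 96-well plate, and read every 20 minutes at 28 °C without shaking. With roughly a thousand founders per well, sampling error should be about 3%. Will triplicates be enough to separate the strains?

Comments: The error estimate covers how many cells enter a well, but the measurement also depends on where they end up. Whenever a detector views part of an uneven deposit, placement adds variation that counting statistics leave out.

These yeast will settle far apart and divide into separate microcolonies, of which the beam catches a different share in each well. Triplicates will disagree beyond what 3% suggests, and a well with few colonies in the light path will seem to have a long lag. You could end up ranking strains by accidents of settling.

Agreement requires a continuous lawn, so establish that before choosing a replicate number:

1. Start near OD600 0.01, as measured in a standard spectrophotometer, keeping 200 µL and no shaking.
2. Pilot several densities around that value, with at least four wells each.
3. Inspect the well bottoms after about a day, and take the lowest density that gives both a uniform lawn and overlapping curves.
4. Calculate the replicates needed from the spread of lag times measured at that density.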